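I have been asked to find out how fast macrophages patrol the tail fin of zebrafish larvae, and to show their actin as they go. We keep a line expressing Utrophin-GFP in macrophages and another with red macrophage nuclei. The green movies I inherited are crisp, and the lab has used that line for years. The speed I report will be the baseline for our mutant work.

Before I track anything, I need to know whether the label changes the speed, since it binds the filaments that move the cell. Crisp movies and years of use cannot tell me.

Fly pupal fat body is my warning here. With Lsp2-Gal4, LifeAct-GFP is the right choice because it has no significant effect on speed. Utrophin-GFP slows those cells and visibly thickens their actin, while GMA-GFP, despite earlier use there, shifts speed without those signs. I cannot carry that ranking over to fish, so I need my own comparison.

I will cross our lines and film red-nucleus siblings with and without the reporter, matching age, fin region and frame interval. In both groups I will track only nuclei, divide path length by duration, and average within each larva. The bias is reporter speed divided by control speed, minus one, with larvae as replicates for the confidence interval.

I will keep the line if its actin dynamics look normal and that interval excludes any bias large enough to matter for our mutants. Otherwise I will put LifeAct-GFP through the same check.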